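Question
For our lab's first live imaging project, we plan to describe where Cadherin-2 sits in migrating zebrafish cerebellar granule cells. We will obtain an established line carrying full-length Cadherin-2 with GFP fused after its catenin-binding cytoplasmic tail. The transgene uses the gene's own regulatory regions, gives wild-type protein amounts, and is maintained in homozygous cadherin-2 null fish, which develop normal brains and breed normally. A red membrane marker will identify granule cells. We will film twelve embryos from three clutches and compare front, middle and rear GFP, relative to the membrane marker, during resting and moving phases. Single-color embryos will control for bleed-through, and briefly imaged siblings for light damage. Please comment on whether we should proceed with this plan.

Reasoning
Your description will only be as good as the fusion protein, so I would look there first. GFP next to the cytoplasmic tail could disturb catenin binding or trafficking. However, loss of Cadherin-2 is known to disrupt the zebrafish brain severely, and your fish develop and breed normally with the fusion as their only source. That is strong evidence that it goes where it is needed. Wild-type amounts argue against overexpression artifacts, and the null background leaves no untagged protein to occupy sites unseen.

Geometry could also create a false pattern. A moving cell may gather folded membrane at one end, making any surface protein look concentrated there. Measuring GFP against the red membrane marker addresses this, and comparing resting with moving phases helps separate changes linked to movement from fixed optical differences. Slow GFP maturation could hide the newest molecules, but that would matter mainly for measuring synthesis or turnover, which you do not propose.

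Neighboring cells deserve more thought. I know Cadherin-2 to be widely expressed in the developing brain, and these granule cells often migrate in contact with one another. Light microscopy cannot separate two touching membranes, so signal at a contact can include both cells' protein. This would undermine a count of molecules belonging to one cell. But Cadherin-2 binds to itself across such contacts, and their position along a migrating cell is much of what you want to describe. It sets the resolution of your description without defeating its purpose.

The imaging itself might leak red signal into the green channel or slow the cells through light damage. Your single-color embryos and briefly imaged siblings test exactly those possibilities. Twelve embryos from three clutches is a reasonable sample for seeing whether a clear pattern repeats between animals, and you are not claiming that the pattern causes movement.

None of these objections gives me a reason to alter the design, and I am quite confident that it suits your descriptive aim. Obtain the line and proceed with the filming as planned.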